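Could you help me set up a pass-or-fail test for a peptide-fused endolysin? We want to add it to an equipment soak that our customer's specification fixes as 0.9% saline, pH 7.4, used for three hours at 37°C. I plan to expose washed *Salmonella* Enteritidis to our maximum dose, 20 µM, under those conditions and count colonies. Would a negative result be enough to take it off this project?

Yes, provided the test is controlled. A negative in one solution misleads when you take it to mean that the protein has no activity anywhere. One fusion is known to look inactive against one *Salmonella* strain in Tris at pH 7.4 while killing it in HEPES or at pH 8.0, which is why open-ended searches should vary buffer and pH.

Your customer, however, has fixed the medium. Killing in dilute HEPES would not make the protein useful in a saline soak, so your planned test answers the right question.

Suspend washed cells in the specified saline at about a million CFU/mL. Add enzyme to one portion and an equal volume of its storage buffer to another. Plate both at the start and after three hours at 37°C, using three independent cultures. Check that the controls remain viable, then subtract the treated log10 count from the control log10 count.

If the reduction meets the customer's requirement, proceed. Otherwise, reject the candidate for this soak and state the conditions in your report.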